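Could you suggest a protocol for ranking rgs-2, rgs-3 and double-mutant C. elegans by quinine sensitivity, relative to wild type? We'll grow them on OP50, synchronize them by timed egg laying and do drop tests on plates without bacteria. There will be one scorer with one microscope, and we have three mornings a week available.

You will be ranking related strains while they adjust to a new environment, and they may adjust at different speeds. A single reading then mixes up how soon each responds with how well, to the cost of the slowest. Microbiologists meet this with bacteria stressed by their own fatty acid output. Some strains keep producing new colonies for days, so an overnight count could put the best survivor last.

Your worms are adjusting to the loss of food. After 10 minutes, the single mutants avoid quinine poorly, but by 30 they are hypersensitive to a dilute drop. The double catches up at about 45 minutes, and responds normally to a strong drop only at about 60. Test everyone at 30 and you would call it insensitive, however exactly you matched the waits.

Make time off food part of the design. Assign separate animals of all four genotypes to 10, 30, 45 and 60 minutes, staggering transfers so that your scorer stays on schedule. Test buffer, 1 mM and 10 mM quinine, counting reversals within four seconds, until you have at least 40 animals per condition across three days. Wild type grows less responsive as it waits, so subtract its score point by point. Prolong any rising curve, and give each ranking with its dose and time.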